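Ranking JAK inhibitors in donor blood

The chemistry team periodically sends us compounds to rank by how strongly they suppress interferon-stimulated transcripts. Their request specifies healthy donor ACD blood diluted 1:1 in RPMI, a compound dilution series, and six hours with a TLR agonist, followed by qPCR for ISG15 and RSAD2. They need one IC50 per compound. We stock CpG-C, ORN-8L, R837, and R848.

1. Stimulate with R837 or R848, because an IC50 needs a signal to inhibit. These small molecules induce interferon here, though R848 adds inflammation.

2. Do not choose CpG-C or ORN-8L on receptor biology alone. In this matrix, expect these oligonucleotides to induce mainly IL-1/NF-κB genes, leaving your readouts near baseline.

3. Confirm at least twofold induction over each donor's unstimulated well before fitting curves. Include IFN-α to verify responsiveness.

4. If TLR9 is required, use isolated mononuclear cells, or first pilot blood beside them, since findings vary between laboratories.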